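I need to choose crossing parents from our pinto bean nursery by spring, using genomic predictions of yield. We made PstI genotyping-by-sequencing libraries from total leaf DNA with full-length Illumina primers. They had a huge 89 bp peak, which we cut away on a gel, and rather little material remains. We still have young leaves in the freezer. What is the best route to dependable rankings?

Remake the libraries first, because sparse genotypes weaken predictions. That dimer-like peak probably comes from mitochondrial DNA, and it competed with your markers before you excised it.

Suspend ground leaves in buffer with 0.5% Triton X-100 to dissolve organelles, spin at 200 g for 10 minutes, and extract the nuclear pellet. Amplify for about 24 cycles of 20 seconds at 95°C and 20 seconds at 72°C to disfavor partial primer matches. Mispriming remains an inference, so verify suppression before cutting any gel. Then sequence, filter on call rate and fit your prediction model.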